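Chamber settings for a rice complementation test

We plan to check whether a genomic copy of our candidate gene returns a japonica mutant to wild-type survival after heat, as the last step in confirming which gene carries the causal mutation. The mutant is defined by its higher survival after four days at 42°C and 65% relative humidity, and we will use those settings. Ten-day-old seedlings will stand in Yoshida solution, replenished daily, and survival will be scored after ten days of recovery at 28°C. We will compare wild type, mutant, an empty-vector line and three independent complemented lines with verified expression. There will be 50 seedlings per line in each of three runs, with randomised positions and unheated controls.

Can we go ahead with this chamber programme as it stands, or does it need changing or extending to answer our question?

Your mutant is defined by its survival at 42°C and 65% relative humidity, so those are the conditions under which a wild-type copy should reverse the phenotype. At that humidity, transpiration can cool the leaves, and the mutant might owe its advantage to cooler tissue instead of greater cellular tolerance. That would matter for a claim about mechanism. It does not affect gene identification, because restoring the causal gene should reverse either effect. A second humidity or temperature would answer a different question.

The usual ways of getting a misleading result are well covered. Daily replenishment limits the risk of plants running dry, randomised positions and three runs deal with uneven heating, and ten days of recovery should distinguish dead seedlings from scorched ones that regrow. The empty vector controls for transformation, while three independent lines make an insertion effect unlikely. Since successful complementation here means more deaths, the unheated controls are particularly useful, as they will show whether the transgenic plants are simply sickly. Fifty seedlings per line per run should be ample for a clear survival difference.

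The one thing I cannot tell from your description is whether the complemented seed is still segregating. Expression verified in a parent or in pooled seedlings does not mean that every plant carries the construct. With a selfed parent hemizygous at one locus, about a quarter of the offspring will lack it, and those are the plants you would expect to withstand the heat. Full complementation could then look partial. Checking only the plants left at the end would mislead you further, because many of the carriers would already be dead. If your lines are homozygous, this concern disappears.

So yes, go ahead with the chamber programme as it stands. I am confident that it suits the question. If the lines are not yet fixed, identify the carriers before heating and score them separately, sampling all lines alike. If the three complemented lines fall to about wild-type survival while the empty-vector line stays with the mutant, you will have strong evidence that you have the right gene.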